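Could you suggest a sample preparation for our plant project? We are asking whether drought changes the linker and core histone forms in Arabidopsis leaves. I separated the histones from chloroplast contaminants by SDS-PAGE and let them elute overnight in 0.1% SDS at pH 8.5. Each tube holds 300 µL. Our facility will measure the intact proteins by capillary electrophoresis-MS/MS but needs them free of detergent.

Slowly add 100 µL of 100% (w/v) trichloroacetic acid per tube, making 25%. Give it half an hour on ice, centrifuge, and rinse the acidified pellet twice with ice-cold acetone. Dry off all solvent before redissolving. This route should preserve your H1.

Avoid precipitating directly with acetone. From alkaline SDS eluates, it can cost you the H1 signal and generate +98 Da ladders resembling real modifications, and colder or shorter incubations won't reliably help. Support comes mainly from purified histones, so first check a spare leaf sample for H1 and added peaks.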